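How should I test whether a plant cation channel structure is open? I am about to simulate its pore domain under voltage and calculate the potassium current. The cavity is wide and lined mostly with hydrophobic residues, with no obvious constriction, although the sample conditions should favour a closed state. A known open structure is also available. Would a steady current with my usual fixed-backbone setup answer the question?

No. In the Aplysia BK pore with CHARMM36m, backbone restraints make a presumed closed structure conduct like an open one. Freeing it causes slight compaction, partial drying and a roughly tenfold fall in current. That is not established for your channel, but its cavity warrants a check.

Equilibrate with restraints, then run a few 200 ns replicas with them and a few without. Run your open structure released as well. Exclude lipids from the cavities with dummy atoms that weakly repel only tail carbons, and follow pore width and water content.

If only the released test structure compacts and dries, while remaining intact and lipid-free, measure and report currents for both of its conformations. This outcome shows that restraints matter in your model, without proving a gating mechanism.

If the open control dries too, look for lipid entry or collapse before interpreting either structure.

If everything stays wet, measure current unrestrained and continue counting water, because short runs or the force field can miss drying.

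Whichever you find, obtain unrestrained currents before calling the structure open.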